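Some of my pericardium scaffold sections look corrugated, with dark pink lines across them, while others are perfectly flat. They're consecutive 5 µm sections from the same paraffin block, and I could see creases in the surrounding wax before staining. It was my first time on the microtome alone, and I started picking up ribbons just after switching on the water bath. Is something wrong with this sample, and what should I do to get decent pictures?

Your sample is almost certainly fine. The bath was probably still too cool to relax the first ribbons, so they dried with folds, which stain as dark pink lines because the tissue is doubled over. Creased wax and flat neighboring sections both point to sectioning.

Those folds won't come out now, so photograph the flat sections or recut as follows.

1. Let the bath reach 40 to 45 °C, and check it with a thermometer.
2. Chill the faced block on wet ice for 10 to 15 minutes, which helps dense collagen cut smoothly.
3. Cut slowly and evenly with a fresh stretch of blade, discarding the first couple of sections.
4. Lay the ribbon on the water shiny side down with a gentle drag, and wait 30 to 60 seconds until the wax looks smooth.
5. Collect on charged slides, drain upright and dry overnight at 37 °C.

If wrinkles persist, float sections briefly on room temperature 20 to 30% ethanol, then transfer them on a slide to the warm bath, where the change in surface tension pulls them flat. If ribbons come off the blade already badly crumpled, rechill the block and have someone check the clamps and blade angle.

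Look at the slides under the microscope before staining, so you only spend time on flat ones.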